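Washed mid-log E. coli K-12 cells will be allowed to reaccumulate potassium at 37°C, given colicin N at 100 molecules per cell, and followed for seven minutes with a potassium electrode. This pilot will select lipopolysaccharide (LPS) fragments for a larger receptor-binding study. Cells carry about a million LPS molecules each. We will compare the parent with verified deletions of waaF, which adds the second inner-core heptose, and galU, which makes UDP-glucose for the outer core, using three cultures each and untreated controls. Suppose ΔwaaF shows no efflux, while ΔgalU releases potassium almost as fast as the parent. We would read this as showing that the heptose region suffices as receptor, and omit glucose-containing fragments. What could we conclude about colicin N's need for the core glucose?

The inference needs ΔgalU cells to have no glucose-bearing core, so I need to check what the deletion guarantees. It removes the main source of UDP-glucose, but leaves the glucosyltransferase WaaG intact. Any UDP-glucose from another enzyme could still reach the core, and K-12 has the GalU paralogue GalF as a candidate for weak residual activity. Verifying the deletion doesn't verify the LPS structure.

Would a trace matter? With a million LPS molecules per cell, 1% carrying glucose gives 10,000 potential receptors, a hundred for each colicin. Even 0.1% gives a tenfold excess, and could be missed on a gel. One open channel can drain much of a cell's potassium within minutes, so efflux needn't track receptor abundance. Scarcer receptors might slow capture, but if translocation limits the rate, the trace could look almost parental. I don't know that residual glucose is present, but nothing stated excludes it.

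Does ΔwaaF rescue the argument? It loses the second heptose and everything beyond it, including glucose, so resistance fits either requirement. Deep-rough cells can also have less OmpF, which colicin N needs for entry. Untreated controls cover spontaneous leakage and three cultures cover variability, but neither separates these explanations.

I need a block at the transfer step. A waaG deletion prevents addition of the first core glucose whatever the UDP-glucose supply. Rapid efflux there would support glucose being dispensable. Loss of efflux would point to a glucose requirement, provided OmpF remains.

The proposed result would show only that colicin N doesn't need GalU under these conditions, leaving its need for core glucose unresolved. I'll keep the glucose-containing fragments in the binding study and add ΔwaaG to the pilot, checking its OmpF level if it proves resistant.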